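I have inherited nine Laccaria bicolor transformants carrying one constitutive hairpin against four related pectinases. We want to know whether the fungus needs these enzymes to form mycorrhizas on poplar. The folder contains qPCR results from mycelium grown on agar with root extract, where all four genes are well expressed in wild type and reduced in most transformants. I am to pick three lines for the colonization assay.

These numbers describe agar, and our claim will concern roots. A constitutive promoter doesn't guarantee that knockdown carries over. A gene silenced on plates can escape in the plant or even exceed wild type, perhaps through cross-regulation within the family. Root extract doesn't remove that risk. The evidence is thin and comes from pathogens, so I need to check our mutualist directly.

I'll postpone choosing until I have measured colonized roots.

1. I'll follow wild type on poplar to find early and established stages covering each gene's induction.
2. I'll harvest all nine lines, wild type and empty vector at those stages, with three biological replicates.
3. I'll assay each target and the untargeted paralogs, using primers outside the hairpin fragments.
4. Target Cq minus the mean Cq of stable, fungus-specific references gives ΔCq. Subtracting the ΔCq of wild type on roots at the same harvest gives ΔΔCq. Relative expression is 2^(−ΔΔCq), provided efficiencies are near 100%.

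Then I'll rank gene by gene, since averaging could bury an overexpressed member. If one escapes in every line, we redesign or narrow the claim.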